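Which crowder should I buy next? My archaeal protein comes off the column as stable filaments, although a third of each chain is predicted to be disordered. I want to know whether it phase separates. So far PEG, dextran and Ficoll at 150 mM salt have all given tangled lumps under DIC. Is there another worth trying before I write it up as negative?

Change the assembly state first. Crowders can clump intact filaments even when the free subunits would form droplets. Use light scattering and circular dichroism to find the least urea that breaks up the filaments while leaving the core folded. About 3 M is a starting guess, based on just one protein. Premix your protein with urea, then add crowder and salt containing enough urea to hold your chosen level. Look for spheres under DIC, and confirm with a nonpolymerizing mutant in urea-free buffer. This will not work if the core unfolds first or condensation depends on polymerization.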